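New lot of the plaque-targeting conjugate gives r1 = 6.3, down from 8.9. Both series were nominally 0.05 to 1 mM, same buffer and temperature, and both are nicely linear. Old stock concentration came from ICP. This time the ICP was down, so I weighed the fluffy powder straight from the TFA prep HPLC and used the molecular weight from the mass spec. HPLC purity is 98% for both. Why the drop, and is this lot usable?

Most likely your new stock is weaker than you think, and the lot is fine. The molecular weight from the mass spec leaves out TFA counterions and water, which commonly make up 20 to 40% of a lyophilised peptide's weight. Your ratio of 6.3 to 8.9 implies a powder that is 71% conjugate, right in that range. HPLC purity doesn't count salt or water, and a stock error leaves the plot perfectly linear.

Measure Gd in the stock you actually used, then refit the existing data. If it reads about 0.71 of nominal, you have your explanation. Save an aliquot for ICP, or send it out with some old stock, asking for full acid digestion. For an answer today, use the Evans susceptibility shift on an NMR spectrometer, with tert-butanol as the reference. Alternatively, digest an aliquot completely in hot nitric acid and compare its R1 with Gd standards in the same acid. If the conjugate has a chromophore, comparing absorbance with the old stock is quickest, though that measures conjugate rather than Gd.

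The second possibility is incomplete Gd loading, either from the complexation or from loss in the acidic fractions, which is more likely with a DTPA type chelate than with DOTA. Empty chelator can coelute, so look for it in the mass spectrum, about 154 Da lighter, and test for free Gd with xylenol orange. If you find either, remetallate as needed and repurify near neutral pH in ammonium acetate.

If r1 is still low per measured Gd, run both lots side by side and check the pH of the top tubes, since residual TFA can overwhelm a weak buffer.

I'd use the lot once the corrected r1 is within about 10% of 8.9 and those checks are clean. Don't report 6.3 or dose by powder weight, and exchange the TFA for acetate or chloride before cell or animal work.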